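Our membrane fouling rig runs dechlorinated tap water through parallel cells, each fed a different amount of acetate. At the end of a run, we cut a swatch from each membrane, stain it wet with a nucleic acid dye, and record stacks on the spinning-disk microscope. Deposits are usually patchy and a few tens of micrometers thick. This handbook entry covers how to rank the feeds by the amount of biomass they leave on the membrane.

1. Test staining on the heaviest deposit, extending incubation until colony centers brighten no further. Include a sterile membrane, because background may also rise.
2. Divide every swatch before staining, so that images and counts describe the same sample.
3. Examine the largest colonies in XZ and YZ. Even thin, patchy deposits can stain only at their surfaces, which projections conceal. Voxel totals then shortchange the heaviest growth, making different feeds look alike.
4. Sonicate the unstained portion for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. This exposes buried cells to dye.
5. Count by flow cytometry with SYBR Green I. Multiply concentration by pooled volume and divide by membrane area, so that swatches are comparable.
6. For hollow colonies, report biovolume before and after filling outlines in each slice. The first is a lower bound, while the second is unvalidated and may include real cavities.
7. Rank feeds by counts when hollow colonies give similar biovolumes but counts differ. Check dispersal first, because leftover clumps depress counts.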